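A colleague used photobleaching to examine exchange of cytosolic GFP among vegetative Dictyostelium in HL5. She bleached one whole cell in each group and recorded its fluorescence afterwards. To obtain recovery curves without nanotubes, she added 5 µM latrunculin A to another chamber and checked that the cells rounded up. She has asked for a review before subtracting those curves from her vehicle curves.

Latrunculin is the customary blocker, but rounded Dictyostelium cells can remain connected. Tubes form in latrunculin A, and latrunculin B greatly multiplies them, so her subtraction could remove real exchange. She should record new baselines after 20–60 minutes in 50 µM cytochalasin D, without washout. As the evidence is slim, she should verify by live imaging, with matched DMSO, that 10 µM latrunculin B produces tubes and that cytochalasin leaves essentially none, alone or combined with it. Vehicle minus cytochalasin then gives cytochalasin-sensitive recovery, which alone does not prove the route.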